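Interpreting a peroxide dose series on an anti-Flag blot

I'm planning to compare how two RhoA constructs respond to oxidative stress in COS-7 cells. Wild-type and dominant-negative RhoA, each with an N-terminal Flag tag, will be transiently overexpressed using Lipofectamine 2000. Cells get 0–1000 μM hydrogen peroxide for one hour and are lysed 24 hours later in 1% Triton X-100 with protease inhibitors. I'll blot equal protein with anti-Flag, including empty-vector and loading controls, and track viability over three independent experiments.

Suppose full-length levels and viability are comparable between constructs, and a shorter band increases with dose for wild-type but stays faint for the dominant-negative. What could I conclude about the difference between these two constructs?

An anti-Flag blot detects only species that retain the tag. With Flag at the N-terminus, a distinctly shorter band that is absent from empty-vector lanes is most simply an N-terminal RhoA fragment, and its size gives a rough position for where the protein ends. Its intensity reflects how much has accumulated in the Triton extract by 24 hours, which is the balance of production and removal.

The main thing that could mislead in this comparison is an unequal supply of starting protein or unequal cell death. Dominant-negative RhoA can alter adhesion and survival, and a construct that was poorly expressed, or whose cells were lost, would give a faint fragment for trivial reasons. Dying cells also activate proteases. Here, however, full-length levels and viability are comparable, so neither is a good explanation. Both constructs also share the tag, transfection method and inhibitor-containing lysis buffer, and a fixed amount of breakdown during handling would not rise with peroxide dose.

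You could therefore conclude that peroxide causes dose-dependent accumulation of a shorter, N-terminal RhoA species, and that the dominant-negative mutation strongly reduces this accumulation. Quantify the fragment relative to full-length protein in each lane, using unsaturated exposures, and compare the two dose responses across your three experiments.

The natural working model is that stress-induced processing favours RhoA that can cycle into its active state. The usual dominant negative, T19N, binds nucleotide poorly and is held by exchange factors, so a difference in conformation, partners or fragment stability could also underlie the effect. If you want to pursue that mechanism, adding a constitutively active mutant would test whether accumulation follows activation state. For the comparison you planned, the result stands: wild-type RhoA accumulates the fragment under oxidative stress much more readily than the dominant negative does.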